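With one DNA sequence from each of three species, a test can decisively support a trace of past interbreeding. Other trios may concur, yet the support can disappear once all the species are analysed together. Poorly estimated population sizes are one possible reason, and neither verdict is known to be right.

Neuroscientists matching artificial network layers to hearing regions of the brain can find the same best layer in separate groups of listeners. Switch from a method that reweights the network's features to one that doesn't, and the winner changes.

Each finding passes a replication that preserves the very choice on which it depends.

**Exercise**

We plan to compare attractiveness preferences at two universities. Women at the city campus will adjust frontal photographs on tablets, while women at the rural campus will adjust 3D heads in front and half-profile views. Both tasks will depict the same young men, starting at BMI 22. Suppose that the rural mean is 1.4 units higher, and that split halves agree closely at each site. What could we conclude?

**Solution**

Splitting the raters is like trying another trio or another set of listeners. It shows stability under one procedure. Display format, like the species set or matching method, lies outside that check, and here it changes along with the campus. The rural mean will be pushed upward, inviting a false story about country tastes.

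We could conclude nothing about the campuses. Format alone produces a gap of this size: men's faces are set about 1.3 to 1.5 units heavier in two-view 3D, where the slimming seen with photographs vanishes. Why is unknown, and neither display is established as closer to real life. Give both formats at both sites in randomized blocks. Compare campuses within each format, and test for a campus-by-format interaction before reporting any overall difference.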